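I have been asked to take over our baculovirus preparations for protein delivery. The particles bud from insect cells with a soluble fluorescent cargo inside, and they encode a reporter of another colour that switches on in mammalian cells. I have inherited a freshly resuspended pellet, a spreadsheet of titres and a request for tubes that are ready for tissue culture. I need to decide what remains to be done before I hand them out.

My hand goes to the syringe filter, but this virus is already concentrated. Filtering now could wreck protein delivery with hardly a dent in titre, so nothing in that spreadsheet would warn me. Cargo escaping through a sheared envelope is the likely explanation, though it is unproven.

I will aliquot this batch aseptically and unfiltered, whether or not anyone filtered it earlier. I will also culture some and remake it if it is contaminated. In future, the 0.45 µm PVDF step belongs just after clarification, while the supernatant is dilute, with sterile handling from there on.

The spreadsheet needs a second measurement. I want cargo fluorescence in HEK293T cells at 4–8 hours beside reporter expression at 24 hours, both by flow cytometry. Measuring the brightness of the tube is no use, since escaped protein still glows.

If someone insists on a final filter, I have no safe pore size or correction factor to offer. I would compare filtered and unfiltered portions at matched, non-saturating transducing units per cell. Weaker cargo signal with the same reporter signal would reveal the loss.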